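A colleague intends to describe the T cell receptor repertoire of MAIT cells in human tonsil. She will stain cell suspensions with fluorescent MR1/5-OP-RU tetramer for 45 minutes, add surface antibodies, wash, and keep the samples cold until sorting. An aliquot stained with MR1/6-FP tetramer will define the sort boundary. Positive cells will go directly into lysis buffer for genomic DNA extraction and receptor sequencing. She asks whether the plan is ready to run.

The plan is sound. There is one setting in which MR1/6-FP deserves extra scrutiny: given to dendritic cells at high concentrations in overnight culture, it can elicit IFN-γ from MR1T cells, although that is a qualitative result that hasn't been extended beyond one clone. Here the cells go from a short stain into lysis buffer. Nothing is cultured and no activation is measured, so the control has only its ordinary job of showing background binding.

She can follow the usual procedure.

1. Prepare a filtered single-cell suspension from each tonsil, check its viability, and set aside an aliquot for the control.

2. Block Fc receptors. Stain the main sample with MR1/5-OP-RU tetramer at the normal staining concentration, and stain the aliquot with MR1/6-FP tetramer, matching the fluorochrome, concentration, cell density, time and temperature.

3. Give both tubes the same viability dye and antibodies, including CD3, TRAV1-2 and CD161. Include CD19 and CD14 to exclude B cells and monocytes, since tonsil is especially rich in B cells.

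4. Wash the cells, keep them cold and dark, and set compensation with single-stained controls.

5. Gate on live, single CD3+ cells that lack CD19 and CD14. Acquire enough control events to see rare background staining, and draw the tetramer boundary above it.

6. Apply that boundary to the main sample from the same donor. Record TRAV1-2 and CD161 to check the population's identity, bearing in mind that requiring TRAV1-2 for sorting would exclude unusual receptors.

7. Check purity on a small test sort into buffer if numbers allow. Then sort into lysis buffer and record the cell count for each donor, because the number of cells sampled affects apparent repertoire diversity.

8. Extract the DNA and prepare the receptor libraries, including a blank to detect contamination.

An activation titration with dendritic cells would have no bearing on this gate. She should go ahead with the sort as planned.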